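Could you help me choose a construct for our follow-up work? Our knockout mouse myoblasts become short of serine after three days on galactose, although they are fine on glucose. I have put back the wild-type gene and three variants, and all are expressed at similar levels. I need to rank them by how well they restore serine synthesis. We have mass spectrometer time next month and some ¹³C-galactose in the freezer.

Your ranking needs a well-labeled precursor, and galactose enters glycolysis slowly. Use a glucose pulse, kept brief so the defect can persist. Grow every line, including the uncomplemented knockout, on unlabeled galactose for three days. Without changing the medium, spike in [U-¹³C₆]glucose and quench triplicates at 10 and 30 minutes. Once 3-phosphoglycerate proves well and evenly labeled, rank the variants against wild type by phosphoserine and serine M+3 fractions, favoring the earlier time if phosphoserine plateaus. Check unpulsed pools too, since a defect that glucose quickly reverses could resemble rescue.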